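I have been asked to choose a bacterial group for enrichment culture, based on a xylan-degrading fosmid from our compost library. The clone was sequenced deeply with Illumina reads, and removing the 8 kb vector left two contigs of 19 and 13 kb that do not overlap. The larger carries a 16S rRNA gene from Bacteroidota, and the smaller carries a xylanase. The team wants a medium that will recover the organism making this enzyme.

My choice of medium depends on the 16S gene and the xylanase sharing a genome, and I cannot yet say that they do. Ligation can close two unrelated fragments and two complete vectors into one circle. The assembler would merge those vectors, and trimming would leave just what I have. Size settles nothing, because totals of 40 and 48 kb both suit lambda packaging.

I will restreak the clone and count the contig ends that meet vector in its untrimmed reads. I expect two for a broken insert and four for separate inserts, although this check rests on geometry and has not been validated. For a firm answer, I need long reads crossing each whole backbone into unique DNA on both sides. I will confirm the circle with an enzyme that cuts only once per backbone, expecting one fragment per vector copy.

If the contigs join directly, I can target Bacteroidota. If vector separates them, I must classify the xylanase contig on its own and test the gene by subcloning. Meanwhile, I will tell the team that the enzyme's owner is unknown.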